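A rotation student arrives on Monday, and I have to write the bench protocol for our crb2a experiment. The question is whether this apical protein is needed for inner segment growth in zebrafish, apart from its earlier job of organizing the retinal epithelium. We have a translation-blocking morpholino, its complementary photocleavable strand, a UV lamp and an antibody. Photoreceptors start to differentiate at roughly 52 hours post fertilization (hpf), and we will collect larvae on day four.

The line that matters most is the hour of irradiation. The morpholino cannot remove Crb2a that cells already hold, and the delay from light to depletion may approach a day. Exposure a few hours before differentiation would tilt the experiment toward finding nothing. I will write the steps this way.

1. Irradiate at about 30 hpf, which is the 52 hpf onset minus a 22-hour lead. Do not wait for the layers to form. Protein made beforehand probably keeps the epithelium organized for a while.

2. Before injecting, anneal the two strands at about 1:1. Find a light dose that reproduces the conventional knockdown when given at 5 hpf. Be ready to extend the exposure to about 20 minutes if 5–10 is insufficient.

3. In the first run, irradiate separate dishes at 24, 30, 36 and 42 hpf. Continue with the latest one that combines a robust phenotype with intact layers. Use the antibody at 52 hpf before calling any result negative.

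4. Shield one dish of injected siblings from activating light all the way to fixation, because the caging can leak over several days.

5. Establish that photoreceptors have differentiated, and count them. Even with good timing, half or more of the rods may be missing. Report the counts with the apical fraction, A/B, where A runs from the outer limiting membrane to the inner segment tip and B runs from the outer plexiform layer to the same tip.

6. For any later intervention, act on the protein directly, if a suitable inhibitor exists. A failed late exposure does not show that Crb2a has become dispensable.

I will also tell the student that the 22 hours is a starting guess with limited support. If Crb2a turns over quickly, we may need far less, and our time series and staining will show that.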